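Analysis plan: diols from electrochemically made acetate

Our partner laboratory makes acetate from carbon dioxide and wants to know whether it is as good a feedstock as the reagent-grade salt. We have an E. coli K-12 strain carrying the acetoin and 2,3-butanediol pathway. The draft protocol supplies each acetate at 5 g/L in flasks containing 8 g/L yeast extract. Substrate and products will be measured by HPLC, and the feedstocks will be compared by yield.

We will replace the medium before comparing feedstocks. This much yeast extract can supply nearly all the diol, so both acetates could look equally good while neither is converted. Subtracting a blank would reveal that, but leave almost nothing to compare.

Washed cells will start at OD600 0.5 and 30°C in well-buffered mineral medium containing trace metals, B vitamins, 5 g/L acetate and one 0.88 g/L dose of aspartate. We will test a derivative lacking ldhA and adhE alongside our strain, since these deletions can help even in aerated flasks.

Each strain will also be grown in the same medium without acetate. With acetoin and butanediol summed, the endpoint is:

Net yield = (diols with acetate − diols without) / acetate consumed.

We will plan assay sensitivity around 0.25 g/L net product, or roughly 0.05 g/g.

The recipe's support comes from E. coli W and may not carry over to K-12. We will therefore first titrate aspartate, including zero, with and without acetate, and adopt the lowest dose that maintains net production.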